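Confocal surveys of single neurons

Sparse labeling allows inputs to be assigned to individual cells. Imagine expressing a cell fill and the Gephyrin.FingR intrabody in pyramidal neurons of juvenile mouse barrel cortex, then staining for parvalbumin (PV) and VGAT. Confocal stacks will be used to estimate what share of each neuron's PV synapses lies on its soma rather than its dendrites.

Do not let the intrabody decide which boutons count. Under these conditions, over half of soma-adjacent PV boutons lack a gephyrin punctum on average, and cells vary too widely for a borrowed correction. Dendritic loss needs its own measurement.

Add a GABA-A receptor α1 stain. With postsynaptic signals switched off, pick around 100 PV/VGAT contacts from each compartment, then score both markers' coverage. If gephyrin's is unequal, try α1 apposition first, beginning with a 3D edge-to-edge gap below 0.15 µm. Because touching does not prove a synapse, present both total and receptor-confirmed contacts.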